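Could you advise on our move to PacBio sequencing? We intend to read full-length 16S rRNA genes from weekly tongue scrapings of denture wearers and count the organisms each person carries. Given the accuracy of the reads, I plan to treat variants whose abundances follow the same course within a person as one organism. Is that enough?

No. On human tongues, some variants from separate bacterial families fluctuate almost identically, so your rule risks fusing two organisms however accurate the reads are.

Shortlist pairs by correlation, classify them, and BLAST both members against whole genomes of their taxa and near relatives. How often this lookup errs is still uncertain. Keep clearly different taxa apart, particularly when cross-matches fall below about 90%. Merge tentatively only when one genome contains both and the weekly read ratio stays near its copy ratio. For similar pairs without a common genome, give both possible counts.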